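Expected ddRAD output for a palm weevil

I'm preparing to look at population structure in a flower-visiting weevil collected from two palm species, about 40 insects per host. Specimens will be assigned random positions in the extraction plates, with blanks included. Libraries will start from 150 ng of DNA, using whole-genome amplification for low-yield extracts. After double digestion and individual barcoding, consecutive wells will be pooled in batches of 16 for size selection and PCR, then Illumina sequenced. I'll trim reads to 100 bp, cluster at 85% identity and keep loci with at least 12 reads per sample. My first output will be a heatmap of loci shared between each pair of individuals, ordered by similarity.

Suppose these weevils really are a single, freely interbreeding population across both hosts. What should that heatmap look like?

Locus sharing depends on both genetic similarity and library recovery. In one interbreeding population, restriction-site polymorphism causes scattered dropout, and nearly all alleles should cluster together at 85% identity.

Size selection and PCR differ between pools, however, so their errors do not cancel for pairs drawn from different batches. Shifting a 100 bp window by 10 bp would lose roughly a tenth of the shared loci. Producing groups that share almost nothing would require nearly non-overlapping windows, which is a gross preparation failure that fragment-size traces would reveal. Ordinary variation should give only modest batch blocks, and random well assignment keeps these from tracking host.

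Whole-genome amplification and low read depth also differ among individuals. Uneven coverage pushes loci below the 12-read threshold, sometimes substantially. Affected specimens should share fewer loci with everyone, rather than forming a group with its own large, exclusive set.

The heatmap should therefore show one broadly connected group, with the two hosts intermingled and substantial sharing among all well-sequenced individuals. Some pale rows and columns from weak or amplified samples, and mild blocks matching the five or so pools, are expected. Sharply separated groups sharing almost no loci are not, and if they cut across batches they would argue against a single population.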